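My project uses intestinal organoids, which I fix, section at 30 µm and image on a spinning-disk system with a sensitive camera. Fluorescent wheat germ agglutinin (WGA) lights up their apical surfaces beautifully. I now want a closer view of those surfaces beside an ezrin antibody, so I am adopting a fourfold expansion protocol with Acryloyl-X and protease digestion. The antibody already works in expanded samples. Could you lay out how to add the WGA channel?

Add it as a biotinylated lectin, and capture its position with streptavidin that can join the gel. Your ezrin antibody survives because it has plenty of lysines for Acryloyl-X to modify. WGA has few, and tends to be washed out however beautiful it looked beforehand. That chemistry is the same in organoids as in tissue, and a sensitive camera cannot detect dye that has left the sample.

Here is a first recipe, whose concentrations and timings still need tuning.

1. Permeabilize the sections mildly and perform your ezrin staining. Avoid blockers that contain biotin, such as milk, and rinse off any culture medium.
2. Leave them in biotinylated WGA, around 5–20 µg/mL, for at least a night. Follow with thorough washes.
3. Leave them overnight in acrylamide-modified streptavidin, around 10–20 µg/mL, and wash. It has to be in place when the gel forms, so that it is incorporated where the lectin bound.
4. Use Acryloyl-X as before for the antibodies and cellular proteins. Polymerize and digest.
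5. Clear the protease with washes. Incubate overnight in about 1 µM biotin-coupled fluorophore, in a color distinct from ezrin. Introducing it this late protects it from polymerization damage.
6. Wash off unbound dye and swell the gels.

This approach has worked in mouse brain, but outcomes elsewhere are uneven, so confirm it in organoids. Run a directly labeled WGA sample in parallel, and a lectin-free sample to see what endogenous biotin and nonspecific sticking contribute. You can measure the direct label's retention as the ratio of total background-corrected fluorescence after and before expansion, in the same organoid region with unchanged acquisition settings.

Pick camera exposures from the swollen gels, and allow for somewhat sparser labeling than on your slides. Signal confined to the cut faces suggests longer incubations or thinner sections. Uniformly poor signal is a reason to test briefer digestion, which may leave more streptavidin able to bind dye.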